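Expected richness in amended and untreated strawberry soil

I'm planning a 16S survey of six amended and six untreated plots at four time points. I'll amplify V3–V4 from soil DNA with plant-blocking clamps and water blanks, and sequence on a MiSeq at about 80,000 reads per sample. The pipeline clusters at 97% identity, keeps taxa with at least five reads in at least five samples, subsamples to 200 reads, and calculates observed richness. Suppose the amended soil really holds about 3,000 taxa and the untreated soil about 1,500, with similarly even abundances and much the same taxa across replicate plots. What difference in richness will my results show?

The main question is whether enough reads reach the richness calculation. At 80,000 reads per sample, evenly abundant taxa would average about 27 reads each in amended soil and 53 in untreated soil. Even allowing for quality losses, that is enough to see most of them. Your abundance filter could penalize the richer soil, but with those counts and taxa shared across plots, most should reach five reads in five samples. Neither step should erase a twofold difference.

Subsampling to 200 reads is much more serious. No sample can then show more than 200 taxa, and in both soils nearly every read will belong to a taxon not yet drawn. For S equally abundant taxa, expected richness is approximately S × (1 − exp(−200/S)). That gives about 193 for 3,000 taxa and 187 for 1,500. Uneven abundances would lower both values and change the gap somewhat, but would still leave it far short of twofold. You would need a depth several times the number of taxa to approach the true ratio.

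As planned, your results will show roughly 193 versus 187 taxa, a difference of about six, or 3%, despite a true difference of 100%. Subsampling alone adds scatter of roughly two to three taxa per sample, so the gap might be statistically detectable, but it would badly misrepresent the effect. Subsample instead to the highest depth your sound libraries support, perhaps 30,000 to 50,000 reads after filtering, and drop or resequence failed libraries rather than letting them set the depth. Check that the rarefaction curves are levelling off. Under your assumptions, you should then recover close to 3,000 versus 1,500 without additional sequencing.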